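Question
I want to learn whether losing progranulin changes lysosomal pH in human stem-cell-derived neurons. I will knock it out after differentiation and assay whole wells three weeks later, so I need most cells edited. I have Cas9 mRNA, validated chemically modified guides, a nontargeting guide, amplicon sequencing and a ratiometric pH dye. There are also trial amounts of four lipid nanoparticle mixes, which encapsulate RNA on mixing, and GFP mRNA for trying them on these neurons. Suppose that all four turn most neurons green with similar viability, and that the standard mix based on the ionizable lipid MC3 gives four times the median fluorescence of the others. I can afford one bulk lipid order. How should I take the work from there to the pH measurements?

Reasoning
The tempting move is to order MC3, so consider what its fourfold lead measures. All four mixes reach most neurons with similar viability, which removes coverage and acute toxicity as grounds for choosing. What remains is more protein per cell from one short mRNA. Your knockout needs a message roughly five times longer to arrive intact together with a small guide, which must survive until Cas9 is made. Lipid mixes can package and release those cargoes differently, so the ranking could change. Editing also saturates once both alleles are disrupted, so a dimmer mix might do equally well.

Could poor guides or limited time be the larger problem? Yours are validated and chemically stabilized, and three weeks is a reasonable interval. However, I know as background that indels can accumulate over weeks in nondividing neurons, so a very early reading could mislead you.

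The lipid might also affect your endpoint. Ionizable lipids enter acidic compartments and disturb their membranes, and MC3 is known to degrade slowly. A lasting pH shift is only a risk, but a nontargeting control would share it, and it could mask the effect of losing progranulin.

Then there is rescue by neighbours, since progranulin is secreted and taken up into lysosomes. That makes a bare majority of edited cells less useful than it sounds, and strengthens the case for choosing on the highest knockout fraction.

I am confident that GFP alone cannot settle the purchase, although MC3 may still win. Hold the order and use the trial amounts to deliver Cas9 mRNA with your progranulin guide in all four mixes, at the intended neuronal age and dose. Sequence at three weeks, aiming for at least 80 to 90 percent disruptive alleles. On the same plate, compare dye readings from untreated wells with nontargeting wells for each mix.

Buy the mix that edits best while leaving baseline pH undisturbed. Then compare knockout with nontargeting neurons at three weeks across independent differentiations, using the calibrated dye ratio as your measure of lysosomal pH.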